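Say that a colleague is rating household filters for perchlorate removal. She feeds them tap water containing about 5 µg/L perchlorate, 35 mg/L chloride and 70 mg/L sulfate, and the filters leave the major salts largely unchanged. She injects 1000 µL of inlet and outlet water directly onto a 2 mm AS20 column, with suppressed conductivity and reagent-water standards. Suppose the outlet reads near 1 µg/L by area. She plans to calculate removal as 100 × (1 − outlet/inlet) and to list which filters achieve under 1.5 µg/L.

Her calculation may flatter the filters. It is tempting to think that any bias cancels in the ratio, but the tap-water matrix takes proportionally more from smaller perchlorate peaks. At this volume, the inlet can read 10–20% low while the outlet reads 30–45% low. That inflates removal and can put a failing filter on her list.

Since the effect is not the same in every laboratory, she should measure it at both ends. She needs outlet water with and without an added 1.5 µg/L, inlet water with and without an added 5 µg/L, and matching reagent-water standards, all in triplicate. For each, percent recovery is 100 times the area gained by spiking, divided by the standard's area.

If both fall within 85–115%, her method stands. If not, she should inject 500 µL, or remove matrix anions with a barium/silver/hydrogen cartridge, and check again. She should then rerun the samples, and report any outlet below the quantification limit as less than that limit, with its removal stated as a minimum.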